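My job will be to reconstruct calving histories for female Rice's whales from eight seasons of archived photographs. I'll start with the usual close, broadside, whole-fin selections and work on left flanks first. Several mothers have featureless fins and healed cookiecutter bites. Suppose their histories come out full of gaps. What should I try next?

Those selections will already have passed a test designed for the easiest cases. True cases lacking the tested property drop out together. Immunologists meet this with Thetis cells: requiring the family's usual marker excludes many members of the subset that makes least of it.

My faint subset is the plain-finned mothers, whose identifying frames needn't show a fin well at all. Missing one in a year when she had a calf would falsely lengthen her calving interval.

Healed bites are depressions and can read better obliquely, probably thanks to shading, although I can't say how many matches that will add. So I'll reopen the rejects and recover readable frames at every angle and distance. I'll grade them on focus and contrast, score angle and fin visibility separately, and fill a gap only when a second examiner agrees on multiple body marks.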